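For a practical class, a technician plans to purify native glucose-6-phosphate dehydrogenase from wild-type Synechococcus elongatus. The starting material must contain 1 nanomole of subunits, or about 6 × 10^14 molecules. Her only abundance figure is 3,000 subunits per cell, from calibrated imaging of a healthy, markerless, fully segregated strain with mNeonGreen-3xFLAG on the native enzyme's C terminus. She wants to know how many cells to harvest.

Where does her count come from? It comes from cells making a fusion. In this species, that tag tends to halve abundance despite native regulation, so even perfect imaging probably understates the wild type.

How many cells does she need? Dividing 3,000 by an assumed tagged-to-wild-type ratio of 0.5 gives 6,000 subunits per cell, so she needs about 10^11 cells.

How certain is that? Evidence is sparse, and some proteins may lose nothing. She can harvest extra or measure the ratio by mass spectrometry of matched tagged and wild-type cultures.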